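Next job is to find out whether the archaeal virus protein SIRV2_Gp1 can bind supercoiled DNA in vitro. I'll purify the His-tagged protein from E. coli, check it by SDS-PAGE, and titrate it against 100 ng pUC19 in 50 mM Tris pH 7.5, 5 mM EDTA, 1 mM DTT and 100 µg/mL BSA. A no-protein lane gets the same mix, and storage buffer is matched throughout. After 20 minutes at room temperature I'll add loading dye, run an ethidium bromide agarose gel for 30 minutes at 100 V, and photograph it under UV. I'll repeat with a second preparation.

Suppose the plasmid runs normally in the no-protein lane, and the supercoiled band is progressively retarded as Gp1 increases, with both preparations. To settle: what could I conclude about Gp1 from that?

A gel shift assay was built around soluble proteins whose DNA complexes form at moderate temperature and survive electrophoresis, so I need to ask whether Gp1 fits. It comes from a virus of a hot-spring archaeon and might bind poorly at room temperature, but that would hide a shift, and I am supposing that I see one.

Could the buffer manufacture it? With no added salt or magnesium, electrostatic attraction is favoured, although 50 mM Tris supplies roughly 40 mM ionic strength. That could strengthen the apparent affinity, but the binding would still be real. BSA is negatively charged at this pH, and both it and EDTA are in the normally running control lane, so neither explains a shift that follows Gp1 concentration.

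The method also assumes that the DNA stays intact and that the named protein is responsible. A co-purifying nuclease could nick the plasmid and slow it, even in both preparations. However, 5 mM EDTA suppresses most nucleases, and nicking would transfer DNA into a fixed open-circle band rather than progressively moving the supercoiled one. A contaminating binder would need to load many molecules onto each 2.7 kb plasmid, which is unlikely from a trace impurity if my SDS-PAGE looks clean.

I would therefore conclude that recombinant Gp1 binds supercoiled DNA in vitro under these conditions, with the progressive retardation suggesting that more protein loads onto each plasmid as the concentration rises. I would not yet have shown a preference for supercoils or particular sequences, a physiological affinity, or a role in infection.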